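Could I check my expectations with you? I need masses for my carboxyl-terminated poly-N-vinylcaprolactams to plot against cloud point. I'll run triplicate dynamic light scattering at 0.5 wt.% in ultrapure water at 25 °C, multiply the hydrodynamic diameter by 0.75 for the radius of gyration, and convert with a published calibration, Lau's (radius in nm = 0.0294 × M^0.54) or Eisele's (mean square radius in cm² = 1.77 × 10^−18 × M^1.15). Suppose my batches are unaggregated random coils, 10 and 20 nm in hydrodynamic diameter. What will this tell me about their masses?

Multiplying the diameter by 0.75 amounts to taking the radius of gyration as 1.5 times the hydrodynamic radius, which is reasonable for random coils. Your batches would have radii of gyration of 7.5 and 15 nm. An error of 10% in that factor would move both masses by roughly 20%.

The choice of calibration would be harmless if the two equations agreed to about that level, but they do not. Lau's gives approximately 29 and 103 kg/mol. For Eisele's, the squared radii are 5.6 × 10^−13 and 2.25 × 10^−12 cm², giving approximately 61 and 203 kg/mol. That is a twofold disagreement from identical measurements, and triplicates cannot reduce it. The exponents are similar, at 0.54 and 0.575 in terms of radius, so the discrepancy mostly rescales both masses together. The larger batch comes out 3.6 times heavier by Lau and 3.3 times heavier by Eisele.

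Concentration could also matter, because interacting coils give an apparent diffusion size. These masses and radii imply overlap concentrations of roughly 12 to 60 mg/mL, against your 5 mg/mL. You are below overlap, although the larger batch is close enough for a modest bias, and charged end groups in salt-free water could add to it. Matching the calibration discrepancy would require a size error of about 45%, which is unlikely. A short dilution series would show any smaller effect.

You will therefore learn the order of the batches and that their masses differ about 3.5-fold, but the absolute values remain calibration-dependent, at roughly 30–60 and 100–200 kg/mol. Those ranges are not guaranteed bounds. Use one equation throughout and label the axis as apparent mass, which will preserve the cloud-point trend. For absolute masses or comparison with other people's values, anchor at least one batch by static light scattering or size-exclusion chromatography with multi-angle detection.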